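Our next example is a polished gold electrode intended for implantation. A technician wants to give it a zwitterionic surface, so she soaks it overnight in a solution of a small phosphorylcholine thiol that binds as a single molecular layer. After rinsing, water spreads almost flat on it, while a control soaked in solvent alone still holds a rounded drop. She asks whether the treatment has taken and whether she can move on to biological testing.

Compare the treated and control angles at several spots, and accept a consistent fall as good evidence of coating. You would hesitate if she had grown polymer chains from a hydrogel. There, complete wetting can signal a rough, micrometre brush that worsens fibrosis, and you would limit growth with sacrificial initiator. But her molecule forms one layer and does not polymerize, so it cannot build that roughness. The ordinary reading holds. She should keep her procedure and proceed to the planned biological tests, with untreated electrodes as controls.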